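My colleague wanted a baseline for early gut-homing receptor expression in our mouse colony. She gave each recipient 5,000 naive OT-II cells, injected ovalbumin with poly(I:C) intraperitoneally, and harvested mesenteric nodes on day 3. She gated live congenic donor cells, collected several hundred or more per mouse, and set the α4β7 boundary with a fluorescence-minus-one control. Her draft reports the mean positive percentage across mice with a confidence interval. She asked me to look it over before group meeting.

Her analysis can go ahead as written. An early α4β7 measurement needs extra care when recipients have received many OT-II cells, on the order of 50,000 to 200,000. With this immunization, such transfers push the day 3 fraction in mesenteric nodes upward, even though one might expect competing cells to express less. The excess is gone by day 5.

She transferred 5,000 cells, which is already the low dose against which that excess is judged. There is no large-transfer effect to subtract, and adding high-dose groups would use more mice without improving her baseline. She also sampled the node, where she recovered enough donor cells to estimate a percentage.

For each animal, she should divide α4β7+ donor events by all live donor events and multiply by 100. She should then plot the individual values with their mean and interval, treating the mouse as the unit of replication. The legend should give the cell number, immunization, tissue and day, so that readers know which conditions the baseline describes.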